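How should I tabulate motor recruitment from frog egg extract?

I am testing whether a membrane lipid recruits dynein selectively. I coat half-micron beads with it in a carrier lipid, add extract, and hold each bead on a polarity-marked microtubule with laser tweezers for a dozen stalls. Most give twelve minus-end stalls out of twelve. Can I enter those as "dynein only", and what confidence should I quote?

Lift each bead off the surface, shutter the trap for a moment to let it rotate freely, then recapture it and test it again on that microtubule. Your twelve stalls are effectively one trial, because they report on the small area facing the track. Kinesin could be elsewhere, even with a fluid membrane. Any clear plus-end stalls move that bead into "both". Base your confidence on n active, independent placements. If a mixed bead goes plus-ward with probability p, it will look one-way with probability pⁿ + (1−p)ⁿ. Until then, write "minus-directed in this placement".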